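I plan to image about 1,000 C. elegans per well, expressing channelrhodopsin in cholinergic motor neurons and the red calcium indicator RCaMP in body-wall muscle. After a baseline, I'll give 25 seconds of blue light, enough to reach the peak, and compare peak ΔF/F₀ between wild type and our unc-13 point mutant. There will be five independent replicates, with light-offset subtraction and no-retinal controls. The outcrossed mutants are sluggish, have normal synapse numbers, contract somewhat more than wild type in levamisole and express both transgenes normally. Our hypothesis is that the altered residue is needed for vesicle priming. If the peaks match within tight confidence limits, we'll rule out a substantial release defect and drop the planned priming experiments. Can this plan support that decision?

The decision requires that a substantial release defect would necessarily lower the peak muscle signal.

Normal transgene expression and synapse numbers remove two possible confounds, while offset subtraction and no-retinal controls address light artefacts. Five replicates of about 1,000 animals may well give tight limits. The remaining issue is how closely the peak tracks release.

Priming determines how many vesicles are ready to fuse and how quickly they are replaced. Strong stimulation can drain the ready pool in well under a second, so 25 seconds allows many rounds of refilling. Sustained activity also raises presynaptic calcium, which accelerates priming and may partly mask a defect.

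Meanwhile, muscle calcium approaches a ceiling set by depolarisation, calcium clearance and possibly indicator saturation. Once release is sufficient to approach that ceiling, further release adds little. For illustration, if wild type rises with a three-second time constant and the mutant with a six-second one towards the same ceiling, they reach about 28% and 15% after one second, but 100% and 98% after 25 seconds. A twofold difference in rate has then vanished from the peak. Saturation has not been shown here, but nothing in the design excludes it.

The levamisole result adds a second route to equal peaks. Stronger contraction to a direct receptor agonist suggests more responsive muscle, which could offset reduced acetylcholine release. Sluggish movement despite that responsiveness is consistent with a presynaptic defect.

Matching peaks would therefore show only that both strains reach similar relative calcium signals under prolonged stimulation. Tighter confidence limits cannot resolve the ambiguity, and even matching rise times could reflect muscle compensation.

The plan cannot support ruling out a release defect. The priming experiments should be kept whether or not the peaks match, preferably measuring the sucrose-evoked ready pool normalised to miniature-event size, which accounts for postsynaptic sensitivity.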